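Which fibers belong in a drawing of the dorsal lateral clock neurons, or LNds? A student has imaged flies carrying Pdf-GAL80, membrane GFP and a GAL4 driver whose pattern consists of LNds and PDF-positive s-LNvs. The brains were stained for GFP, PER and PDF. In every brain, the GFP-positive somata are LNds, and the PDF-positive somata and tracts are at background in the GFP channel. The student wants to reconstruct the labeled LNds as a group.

A cell is labeled when it contains active GAL4 that GAL80 has not adequately repressed. The image therefore equals the target's arbors plus those of any unsilenced neighbors. That second term matters when silencing is merely inferred from gene expression, because repression can fail in whole groups.

Here the only possible neighbors are the s-LNvs, and staining shows them without GFP in every brain. The second term is zero, so the image equals the LNd arbors. The student should trace all labeled fibers directly and report them as the group's projections.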